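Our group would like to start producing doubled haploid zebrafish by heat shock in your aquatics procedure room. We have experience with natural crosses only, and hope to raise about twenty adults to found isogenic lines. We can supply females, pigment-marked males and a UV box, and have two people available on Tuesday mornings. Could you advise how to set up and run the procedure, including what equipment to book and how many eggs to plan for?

We suggest planning on about 2,000 eggs over four to six Tuesdays, after one practice IVF session. Survival to adulthood is often only 1 to 5% and depends on the strain, so adjust after your first runs.

Please confirm that your animal protocol covers this, then book the room from before lights on, two circulating water baths, a dissecting microscope, an incubator and nursery space. Bring a calibrated thermometer, timers, mesh-bottomed cups, tricaine and Hanks' solution.

- Set up 10 to 15 females behind dividers on Monday. Check your marker first, because the females should be homozygous recessive (golden, for example) and the males wild type, so that dark embryos reveal paternal contribution.
- Irradiate sperm in a thin layer of Hanks' over ice. Calibrate your box beforehand for the shortest exposure that gives only haploids.
- Fertilize, start the timer on adding water, and hold at 28 °C.
- At 18 minutes, transfer to 42 °C for two minutes, then return to 28 °C. Embryos tolerate heat best just before mitosis begins, between the customary 13 and 22 minute starts. Have one person squeeze while the other times.
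- The window is brief, can shift and may not give more adults, so first compare two-minute steps from 12 to 24 minutes, counting healthy larvae per egg.
- Leave some eggs from each clutch unshocked. These should all develop as short, stocky haploids. At 35 to 45 and 50 to 60 minutes, keep shocked embryos cleaving cleanly one division behind them.
- Raise normal-looking, pale larvae with swim bladders, and confirm homozygosity by genotyping.

Expect skewed sex ratios and some infertility, so twenty adults may yield only a few lines. A second round of gynogenesis from each fertile female produces her clonal line.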